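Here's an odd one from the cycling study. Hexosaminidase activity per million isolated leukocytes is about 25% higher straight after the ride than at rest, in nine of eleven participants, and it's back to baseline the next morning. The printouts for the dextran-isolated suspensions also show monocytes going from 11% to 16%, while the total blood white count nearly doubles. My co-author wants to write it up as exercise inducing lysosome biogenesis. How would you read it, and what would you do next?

I'd read it as a change in cell mix until shown otherwise. Exercise rapidly mobilises leukocytes, monocytes are rich in hexosaminidase, and overnight recovery fits redistribution. However, monocytes alone would need roughly twelve times the activity of other cells to explain 25%, so neutrophil shifts or platelet carryover may contribute.

- First, check whether your analyser classifies by peroxidase, like the ADVIA 120. Dextran isolation makes neutrophils release myeloperoxidase, so some would count as monocytes. If so, keep the baso channel totals, but use flow or cytospin differentials, with whole blood values as a rough stand-in for past rides.
- Then plot each participant's activity change against their monocyte and neutrophil changes, and check platelet counts on the printouts.
- Next, assay purified monocytes, neutrophils and lymphocytes before and after a ride, per cell and per milligram of protein. Check CD16 too, since exercise preferentially mobilises CD16-positive monocytes.
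- If activity rises within a subset, look at LAMP1, nuclear TFEB and its target transcripts.

For now, I'd report a transient rise in mixed leukocyte activity alongside any confirmed change in composition, without claiming biogenesis.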